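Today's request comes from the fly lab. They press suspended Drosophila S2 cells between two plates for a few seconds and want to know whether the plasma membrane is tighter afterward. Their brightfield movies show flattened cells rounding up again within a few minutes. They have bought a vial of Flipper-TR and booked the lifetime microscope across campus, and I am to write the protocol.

What catches my eye is how quickly the cells round up. If tension relaxes at a similar pace, it will be gone before anyone crosses campus. Paraformaldehyde can preserve a Flipper-TR difference, even though it leaves most lipids mobile, provided the cells are stained alive and fixed while still perturbed. So the fixative belongs beside the press.

I'll load 1 µM probe for 40 minutes beforehand. The standard 37 °C would heat-shock fly cells, so I'll use their culture temperature and confirm labeling. Unpressed, just-pressed and ten-minute recovery aliquots each get 4% paraformaldehyde for 15 minutes at room temperature and two rinses. After a constant delay, I'll image their equators on poly-L-lysine glass, fit two exponentials and keep the lifetime carrying most photons.

The approach rests on a single cancer line, so it has to prove itself in insects. S2 cells fixed while swollen in half-strength buffer should read above those fixed in full-strength buffer. If they don't, I'll fix sooner or arrange live imaging. I'll report only relative changes against identically fixed controls.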